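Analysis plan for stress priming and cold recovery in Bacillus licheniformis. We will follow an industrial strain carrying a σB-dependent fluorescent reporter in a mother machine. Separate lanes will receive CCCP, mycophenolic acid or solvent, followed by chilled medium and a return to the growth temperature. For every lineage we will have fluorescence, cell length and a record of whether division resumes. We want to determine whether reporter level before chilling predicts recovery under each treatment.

The usual design gives every lane the same short pretreatment, but this can compare induced cells with cells that have barely begun to respond. In Bacillus subtilis, 40 µM CCCP produces a transient signal that is half-maximal in about 20 minutes. Mycophenolic acid at 60 µg/ml takes about 190 minutes and produces a sustained one. These timings come from one setup, and our species may respond differently or not at all, so each compound will get its own measured schedule.

1. We will measure the tubing delay with dye and set each pump switch to the desired arrival time minus that delay.
2. We will allow 10–12 hours after loading, confirm uniform exponential growth, and record baselines.
3. We will run pilots without chilling. Mycophenolic acid will be imaged every 10 minutes for at least 10 hours, and CCCP more often at first to resolve any brief peak.
4. We will calculate fractional induction as (mean signal − baseline)/(maximum − baseline). A sustained response will be challenged once this stays above about 0.9, erring late. A transient response will be challenged at its peak. We will provisionally reserve 6–8 hours for mycophenolic acid priming.
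5. For sustained responses, the predictor will be each lineage's mean over the last five frames before chilling, minus its baseline, after we confirm that the population trace is flat. For transient responses, it will be the peak minus baseline.
6. We will relate recovery to this predictor within each treatment, with and without dying or crowded lineages. Exclusions will use only frames taken before chilling.
7. Solvent and sigB-deletion controls will test specificity, and an imaging-only lane will test for activation by light. We will report elongation, because prolonged nucleotide depletion could change recovery independently of σB.

Any change of dose or device will require a new pilot.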